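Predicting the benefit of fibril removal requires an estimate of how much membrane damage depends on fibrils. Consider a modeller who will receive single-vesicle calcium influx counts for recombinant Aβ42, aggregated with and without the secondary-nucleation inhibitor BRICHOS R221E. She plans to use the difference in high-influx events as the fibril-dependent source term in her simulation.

Influx counts register only active oligomers, and BRICHOS R221E suppresses high-influx recombinant Aβ42 oligomers even after they have formed. The difference therefore cannot be credited to fibrils, and using it risks overstating the benefit of removing them.

The diagnostic is to expose halves of an untreated midpoint sample briefly to inhibitor or buffer, with an inhibitor-only control. When activity declines, the source must come from agreement among kinetic fits that permit primary nucleation, seeding experiments and an unrelated inhibitor. The modeller should leave her source term unassigned until she has that agreement.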